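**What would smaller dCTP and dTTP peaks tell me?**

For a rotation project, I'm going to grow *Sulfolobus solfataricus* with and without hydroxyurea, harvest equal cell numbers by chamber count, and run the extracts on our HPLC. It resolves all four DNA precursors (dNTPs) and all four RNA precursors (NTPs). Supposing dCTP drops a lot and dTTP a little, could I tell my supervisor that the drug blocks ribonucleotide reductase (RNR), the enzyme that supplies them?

**Best answer**

Those peaks wouldn't be enough. In this species, hydroxyurea lowers viability and the raw amounts of both dNTPs and NTPs. Relative to total NTPs, though, dATP, dGTP and dTTP go up about two- to threefold, while dCTP loses up to half. A probable explanation is that its class II RNR carries on working as DNA synthesis slows, while dead cells lose their nucleotides and still get counted.

What you most need is a count of intact cells.

1. Use the mildest dose that slows replication, alongside an untreated culture. Four hours at 5 mM is workable, although even that kills some cells.
2. At harvest, stain a sample with a dye that enters only damaged cells, and count the unstained ones. Measure DNA content too, because a cell cycle shift can change average pools.
3. Filter 2.7 × 10¹⁰ cells and resuspend them in 0.7 mL of ice-cold 10% trichloroacetic acid with 15 mM MgCl₂. Quantify all eight nucleotides in each extract.
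4. Add up the four NTPs and divide by the number of intact cells harvested.
5. If that figure matches between cultures, divide each dNTP by summed NTPs and compare treated with untreated. If it moves either way, compare dNTPs per intact cell.

Step 4 matters because NTPs falling inside intact cells would lift the ratios without any dNTP accumulating. Rising NTPs do the reverse. Gemcitabine can double or triple major NTPs per cell in human cancer lines, enough to halve a ratio through its denominator alone.

Results differ between labs, including which dNTPs rise when replication slows, so establish the pattern in your own flasks. If dNTPs per intact cell hold or climb, or only one dips modestly, tell your supervisor to look beyond general precursor starvation. If any falls markedly per intact cell, propose a direct RNR assay.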